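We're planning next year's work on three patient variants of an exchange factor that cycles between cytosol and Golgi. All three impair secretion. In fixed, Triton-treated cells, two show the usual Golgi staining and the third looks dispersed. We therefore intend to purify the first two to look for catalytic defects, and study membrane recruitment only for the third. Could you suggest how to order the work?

Hold off on purification until you have regrouped the variants by live targeting. Poor recruitment could explain all three: permeabilization can drain cytosolic protein and leave convincing Golgi remnants, even when another variant looks dispersed. That third variant might instead have been dislodged by processing.

Image fluorescent versions live at comparable, near-endogenous levels. Subtract background, then divide the signal summed within a marker-defined Golgi region by the cell's total. Prioritize recruitment studies for variants well below wild type. Published experience is mixed, so check whether fixation shifts each variant.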